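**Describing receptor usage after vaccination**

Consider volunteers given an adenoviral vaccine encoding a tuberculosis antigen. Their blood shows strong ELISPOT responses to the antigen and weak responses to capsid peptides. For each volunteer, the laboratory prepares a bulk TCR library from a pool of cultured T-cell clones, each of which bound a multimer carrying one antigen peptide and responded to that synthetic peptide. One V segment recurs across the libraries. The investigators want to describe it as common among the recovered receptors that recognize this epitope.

Interpretation begins with asking which cells entered the library. In unfractionated blood, responses to an encoded antigen are mixed with responses to the vector preparation. An empty vector can then narrow the repertoire about as much as the vaccine does, even when ELISPOT heavily favors the antigen. Assigning changes in such samples to the antigen requires sequencing matched empty-vector recipients.

Here, every clone had its specificity established before pooling. Cells that expanded against capsid proteins or manufacturing residues were screened out, so an empty-vector group is unnecessary for this question, and the ordinary descriptive analysis applies.

Assign V and J segments to the productive sequences and collapse them into distinct clonotypes. For each volunteer, divide the number of clonotypes using the segment by the total number recovered. Counting clonotypes is preferable to counting reads, because growth in culture and pooling alter abundance. Report these proportions and their spread across volunteers. If they are consistently high, the investigators can state that the segment is common among the epitope-specific clones they recovered.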